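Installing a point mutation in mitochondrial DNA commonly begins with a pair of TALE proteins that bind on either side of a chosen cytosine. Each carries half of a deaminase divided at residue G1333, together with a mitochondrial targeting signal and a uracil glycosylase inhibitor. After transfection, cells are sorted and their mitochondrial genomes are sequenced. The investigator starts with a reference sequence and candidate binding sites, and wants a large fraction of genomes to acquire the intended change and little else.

The two ways of distributing the halves are not equivalent. Orientation influences which strand is edited, so an arbitrary choice can waste a good site.

First locate the target cytosine, which should follow a thymine near the centre of a 14–20 base pair spacer. Fuse G1333-C to the TALE recognizing the opposite strand, and G1333-N to the TALE recognizing the cytosine's own strand. A heavy-strand target thus takes G1333-C on the light-strand TALE, and a light-strand target takes the reverse. This default rests on limited work in mouse cells, so compare both orientations in sorted cells after a week. It is not established for G1397 splits, zinc fingers or targets at the spacer's edge.

Next divide the mean cytosine-to-thymine frequency at non-target positions by that in untreated cells. Strong expression can raise this ratio severalfold or more. To lower it, insert a hammerhead ribozyme between the stop codon and polyadenylation signal, or link the monomers with T2A. Combining them can bring it to about one. Measure the intended edit again, since it may also decline.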